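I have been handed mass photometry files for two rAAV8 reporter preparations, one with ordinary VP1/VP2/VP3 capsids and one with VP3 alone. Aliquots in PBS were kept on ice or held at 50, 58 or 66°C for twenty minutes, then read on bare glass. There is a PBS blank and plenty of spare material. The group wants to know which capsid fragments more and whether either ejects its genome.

Totaling counts below 2 MDa could mislead me, because capsids repeatedly touching and leaving glass appear to generate such counts themselves. My blank has no capsids, so it cannot correct this. Neither can the iced aliquots: above roughly 60°C, ordinary capsids stick and their background falls. VP3-only capsids keep unbinding and would look more fragmented.

I will first plot every histogram with its negative masses and calculate U = unbinding/(binding + unbinding) in mirrored capsid windows. Near 0.5 means reversible contact, and near zero means sticking. If counts from 0 to 2 MDa and −2 to 0 MDa both track U, I will suspect background, without subtracting one from the other. Reporting fragments will require slower species in sedimentation velocity at 230 and 260 nm.

For ejection, I need readings with and without nuclease, which removes free DNA and exposes capsids carrying tethered genomes. Empty/(empty + full) also rises if full capsids are lost faster, so I need verified empty-free starting material or an internal standard. I will also check aggregation through absorbance lost after a slow spin.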